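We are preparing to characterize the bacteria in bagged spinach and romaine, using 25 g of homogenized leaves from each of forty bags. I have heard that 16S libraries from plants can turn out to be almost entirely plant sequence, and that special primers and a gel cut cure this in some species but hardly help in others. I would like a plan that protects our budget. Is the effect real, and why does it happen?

Yes, it is real. Chloroplasts and mitochondria descend from bacteria, and their rRNA genes are still similar enough for bacterial primers to amplify them. Chloroplast-discriminating V5–V7 primers with size selection leave hardly any host reads in poplar and olive, but more than nine in ten in tomato galls. That contrast is unexplained, with tissue and protocol both plausible contributors, so let your own leaves decide the method.

Begin by sequencing about three extracts of each green, plus a blank. Use 799F/1193R, excise the bacterial band, and count bacterial, chloroplast and mitochondrial reads separately. If host reads are scarce, that preparation is all you need.

If they are abundant, design a blocking oligo for each organelle that appears. It binds the organelle template and suppresses its amplification, and a 3′ C3 spacer keeps it from acting as a primer. Choose a stretch that matches the host exactly and bacteria poorly, checking spinach and romaine individually. It does not have to overlap a primer site.

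Add the blockers to the first PCR, using a 25 µL high-fidelity reaction with 25 ng of DNA and 0.2 µM of each primer. For want of a firm figure, start at 1–2 µM of blocker, then adjust that and the annealing temperature. Follow with bead cleanup, size selection and indexing.

Some labs gain a great deal from blocking and others very little, so sequence the same extracts both ways. You want a higher bacterial share with no taxa repeatedly lost at equal bacterial depth. Failing that, a new design or a peptide nucleic acid clamp is worth a try, or you can sequence deeper.

Finally, divide the bacterial depth where rarefaction curves plateau by your lowest bacterial fraction. Buy at least that many reads per bag, and put all forty through one protocol.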